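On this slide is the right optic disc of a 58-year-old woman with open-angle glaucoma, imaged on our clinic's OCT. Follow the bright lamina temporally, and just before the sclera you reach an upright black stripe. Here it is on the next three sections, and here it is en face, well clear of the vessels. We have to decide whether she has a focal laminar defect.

Many of you would say yes, and you would probably be right. But nothing on this slide separates a tear from a polarization effect. Our machine detects only light whose polarization matches its reference. Birefringent collagen in the sclera changes that polarization, and it does so on every frame and in neighboring sections. Averaging and scrolling simply show you the same false stripe again.

To decide, we take a dense scan on an instrument that records two orthogonal polarizations, E1 and E2, with balanced references. On the left screen we display |E1 + E2|², which imitates our clinic's image, and search until we have her stripe. Now we know we are in the right place. On the right screen we display that very section as |E1|² + |E2|², the polarization-independent version. Has the stripe filled in? Then it was an artifact. Is it still there, with shadowing ruled out? Then a true defect is supported. Check both en face views as well.

Until that is done, her chart should name the device and read, "Suspected focal defect at the temporal laminar margin; birefringence artifact not excluded."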